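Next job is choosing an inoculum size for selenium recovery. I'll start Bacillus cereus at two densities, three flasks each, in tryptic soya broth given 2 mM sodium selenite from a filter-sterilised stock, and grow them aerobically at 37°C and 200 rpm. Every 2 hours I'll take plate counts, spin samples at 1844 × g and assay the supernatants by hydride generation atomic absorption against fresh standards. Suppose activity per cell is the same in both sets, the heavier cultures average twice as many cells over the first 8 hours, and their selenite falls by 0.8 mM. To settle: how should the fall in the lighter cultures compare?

Selenite removal equals activity per cell multiplied by average cell number and time, so halving the cells should halve the fall unless something else contributes appreciably.

The broth contains glucose and traces of thiols that might reduce selenite themselves. However, glucose reacts very slowly at neutral pH and 37°C, and thiol reduction consumes about four thiols per selenite. Removing even 0.1 mM would need roughly 0.4 mM free thiol, which is unlikely in aerated broth, and would only move the prediction from 0.40 to 0.45 mM.

The gentle spin pellets cells but can leave fine elemental selenium suspended. Hydride generation responds to Se(IV), so these particles contribute little unless an oxidising digestion converts them back to selenite, and none is described. Selenite exhaustion is also no concern, since even the heavier cultures retain 1.2 mM.

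The lighter cultures should therefore lose about 0.4 mM over the first 8 hours, half the fall in the heavier cultures. That leaves about 1.6 mM, corresponding to 20% removal against 40%.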